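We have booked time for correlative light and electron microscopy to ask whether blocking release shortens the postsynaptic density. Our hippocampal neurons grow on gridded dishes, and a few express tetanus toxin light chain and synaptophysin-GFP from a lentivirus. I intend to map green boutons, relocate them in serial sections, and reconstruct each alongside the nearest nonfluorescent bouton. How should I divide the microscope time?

Give about half of it to sister dishes that receive synaptophysin-GFP alone. Your synapses are still classified by fluorescence, and enough enzyme to destroy VAMP2 can be present where GFP is undetectable. Silenced boutons retain vesicles, so the micrographs will not reliably expose the mistake. Any silent neighbors will pull the length difference toward zero.

Infect both sets on one day at similarly low density. In each, map unmistakably green boutons contacting cells with no somatic or dendritic GFP, and reconstruct only those. Compare lengths with dish as the unit, blocking by preparation.

Before sectioning, test parallel dishes for evoked FM dye uptake to confirm the block, and stain others for bassoon and uncleaved VAMP2. Hidden silencing has only qualitative support from one culture system, so count how often nonfluorescent boutons lack VAMP2 compared with boutons in toxin-free dishes. If the excess is negligible, your nearest-neighbor pairs are usable too. Also compare network activity, since a difference between dishes cannot alone establish a local synaptic effect.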